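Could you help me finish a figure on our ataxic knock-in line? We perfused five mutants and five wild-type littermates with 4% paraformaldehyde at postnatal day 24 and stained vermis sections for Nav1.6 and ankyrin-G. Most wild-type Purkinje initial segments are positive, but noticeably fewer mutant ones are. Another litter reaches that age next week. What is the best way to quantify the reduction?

Use that litter to find out whether there is a reduction. Paraformaldehyde and weak antibodies can produce false negatives unequally across genotypes, so your difference could disappear completely with better detection.

1. Perfuse with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Postfix overnight.
2. Cryoprotect in 10% and then 30% sucrose, overnight each. Freeze in OCT and section at 20 µm.
3. Rehydrate and block for at least two hours in 10% goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer.
4. Pilot Nav1.6 antibodies until nearly all wild-type segments stain. Glyoxal alone may not suffice.
5. Incubate with Nav1.6 and Kv1.2 antibodies overnight at room temperature. Apply secondaries for two hours, with three ten-minute washes before and after.
6. Identify segments by their Kv1.2-positive pinceaux, avoiding the granule layer clutter of ankyrin-G. Make sure mutants retain pinceaux.
7. Plot 100 × positive segments / identified segments for each mouse.

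Hold the claim of lower levels until then. If the fractions prove equal, you will still need recordings to assess channel function.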